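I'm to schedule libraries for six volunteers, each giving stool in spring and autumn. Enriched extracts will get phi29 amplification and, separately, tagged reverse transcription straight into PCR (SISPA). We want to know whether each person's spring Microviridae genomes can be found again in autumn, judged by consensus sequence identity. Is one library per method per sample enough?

Paired methods make me wary, because a common weakness repeats itself as apparent support. Two stains can both overlook yeast in blood cultures, perhaps because sparse cells never reach either slide.

Here both methods may favour single-stranded DNA. Even without second-strand synthesis, SISPA can be as full of Microviridae as phi29 libraries are. Labs disagree on this, so an abundance claim would need checking on unamplified extract.

But that error concerns proportions, and I'm matching sequences. Copying a genome too often can't make an absent one appear, and extra Microviridae coverage helps me. I'll book the usual single library per method, 24 altogether, and compare the assemblies within each volunteer.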